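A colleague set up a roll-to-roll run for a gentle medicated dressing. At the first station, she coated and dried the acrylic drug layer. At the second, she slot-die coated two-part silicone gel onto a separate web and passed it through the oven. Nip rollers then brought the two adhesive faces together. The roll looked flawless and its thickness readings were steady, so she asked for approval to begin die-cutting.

Reroute the line before approving production. However neat the roll looks, precured gel grips acrylic weakly and may stay behind when a dressing is removed. Feed the drug web, uniformly dried to less than 1% solvent, under the silicone die so that the liquid cures on it. Deposit 15–20 mg/cm², because curing and attachment are unreliable around 10 mg/cm². Start with a 10-minute oven residence at 100 °C, provided the drug tolerates it. These settings may not suit every formulation, so check a short run for peel residue, drug content and release.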